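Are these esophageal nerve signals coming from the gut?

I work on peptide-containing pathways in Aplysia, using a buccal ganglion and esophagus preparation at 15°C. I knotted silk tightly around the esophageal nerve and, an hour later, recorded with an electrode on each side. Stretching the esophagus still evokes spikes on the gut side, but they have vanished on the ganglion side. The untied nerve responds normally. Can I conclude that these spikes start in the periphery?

The important detail is that you are recording spikes. A tight knot interrupts conduction immediately, so an hour is ample.

Timing becomes a problem when you locate cell bodies by peptide immunostaining. Stored peptide lingers in severed axons and may never accumulate at the knot, so you keep the animal three days and look for fading. Your electrodes depend on no such change.

Go ahead with your interpretation. Activity persists on the gut side and fails to cross the tie, so those spikes start peripherally and travel toward the ganglion.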